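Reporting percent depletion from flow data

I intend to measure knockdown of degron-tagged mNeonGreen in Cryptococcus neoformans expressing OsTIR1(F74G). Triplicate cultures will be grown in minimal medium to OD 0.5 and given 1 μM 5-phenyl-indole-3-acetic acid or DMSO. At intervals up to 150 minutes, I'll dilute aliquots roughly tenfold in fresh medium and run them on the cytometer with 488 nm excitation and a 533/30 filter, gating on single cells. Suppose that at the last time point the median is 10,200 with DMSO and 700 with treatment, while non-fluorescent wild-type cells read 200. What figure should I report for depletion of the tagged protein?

Let's follow the signal from the protein to the detector. We have mNeonGreen fluorescing inside each cell, on top of the cell's own background. Wild-type cells put that background at 200, so the tag contributes 10,000 with DMSO and 500 after treatment.

Could the protein still be present but dark? For quenching to explain this, the auxin would have to remove most of the emission from a chromophore sheltered inside a protein barrel. Collisional quenching generally needs millimolar concentrations or more, and we have 1 μM, diluted further before reading. The compound also has no appreciable absorption at 488 or 533 nm, and so little weak acid will not meaningfully acidify the cytoplasm. We can dismiss that explanation, leaving proteasomal destruction as the expected route for the lost signal.

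Next we dilute the cells, which lowers the auxin to about 0.1 μM. Could the signal recover in the tube? That would require degradation to ease and new protein to be made and mature, which should add little in the few minutes before a prompt reading. Dilution itself does not lower the signal, because we measure each cell separately. Finally, the singlet gate removes clumps, and the median describes the typical remaining cell.

So we have 500 divided by 10,000, or 5%, remaining, and we should report 95% depletion at 150 minutes, described as background-subtracted median fluorescence relative to the time-matched DMSO control. Skipping the subtraction would give 93%, which wrongly counts autofluorescence as surviving protein.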